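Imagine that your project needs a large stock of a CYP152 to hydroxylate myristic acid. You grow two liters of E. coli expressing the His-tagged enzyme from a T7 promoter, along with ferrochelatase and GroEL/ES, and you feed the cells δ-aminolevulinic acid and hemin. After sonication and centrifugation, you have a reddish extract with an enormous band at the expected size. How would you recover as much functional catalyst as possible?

Most of you would reach for the nickel column. But nickel selects for the tag, whether or not the protein holds heme. Even with everything you gave those cells, around half the molecules may be empty, and the red color cannot tell you otherwise.

Fortunately, many will still accept heme in the extract. Precipitate nucleic acids with 0.1% polyethylenimine, spin, and measure total protein. Now comes the step to remember: add 0.02 milligrams of hemin for every milligram of total protein, and wait sixteen hours. Sixty milliliters at 25 milligrams per milliliter therefore takes 30 milligrams. I suggest gentle mixing in a dark cold room. Only then do you spin again, run the column and desalt.

You can expect about three quarters occupancy and half again as much holoenzyme. Don't count on a second incubation to push it higher.

This recipe rests on narrow evidence, so carry an untreated portion alongside. Compare heme per enzyme and total activity, and confirm that fatty acid shifts absorbance toward 390 nanometers, because hemin can also stick nonspecifically.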